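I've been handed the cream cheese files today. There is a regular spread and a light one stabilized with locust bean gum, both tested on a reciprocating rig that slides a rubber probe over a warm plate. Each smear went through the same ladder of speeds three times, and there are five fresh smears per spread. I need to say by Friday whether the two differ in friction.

What counts as a repeat here? By its second ladder, a smear has been rubbed and kept warm, so only fresh smears repeat the same state. I'll average the five first ladders speed by speed, with standard deviations, then treat the second and third ladders likewise and compare spreads at each stage.

I mustn't throw out ladder 1 as bedding-in. The gum-stabilized spread could lose friction faster and resemble the regular one by ladder 2. I'd then report little difference after discarding my only view of the nearly intact cheeses.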